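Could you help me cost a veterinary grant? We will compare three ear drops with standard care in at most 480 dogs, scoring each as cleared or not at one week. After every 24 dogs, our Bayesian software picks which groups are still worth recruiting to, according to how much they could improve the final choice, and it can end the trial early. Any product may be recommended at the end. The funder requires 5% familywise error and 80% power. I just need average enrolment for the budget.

Settle the first review before budgeting, because enrolment depends on it. Closing groups this way can push false positives past 5% even with 480 dogs and an unchanged final rule, probably by preserving early flukes.

Simulate four equally effective treatments, with closures on and early stopping off. Move the first review from 24 dogs to 48, 72 and onward until familywise error passes, then check power. Only then choose the largest stopping threshold satisfying both requirements. Take your average enrolments from fresh simulations of that design, with and without a real benefit.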